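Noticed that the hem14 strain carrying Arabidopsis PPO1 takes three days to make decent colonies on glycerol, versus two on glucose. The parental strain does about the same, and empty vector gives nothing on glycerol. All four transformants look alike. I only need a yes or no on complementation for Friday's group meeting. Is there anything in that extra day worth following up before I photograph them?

Yes, it complements, and the extra day needs no follow-up. Yeast normally grows more slowly on glycerol than on glucose, and your parental strain shows the same delay. Growth on glycerol requires respiration and therefore heme, so four matching transformants against a blank empty vector control is the result you want.

For the photographs:

- Show the parent, empty vector and all four transformants together, ideally on one glycerol plate, with the glucose plate alongside.
- Take glucose at day two and glycerol at day three, labeling the times and any supplements, such as hemin.
- Remove the lids and use a dark, matte background with side lighting to avoid glare.

Your existing plates are enough. If you want a tidier figure and have three days to spare, spot 5 µL of tenfold dilutions of washed cells, starting at an OD600 of 0.5.

For Friday, you can say, "Arabidopsis PPO1 complements hem14, restoring growth on glycerol to about the parental level in all four transformants."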